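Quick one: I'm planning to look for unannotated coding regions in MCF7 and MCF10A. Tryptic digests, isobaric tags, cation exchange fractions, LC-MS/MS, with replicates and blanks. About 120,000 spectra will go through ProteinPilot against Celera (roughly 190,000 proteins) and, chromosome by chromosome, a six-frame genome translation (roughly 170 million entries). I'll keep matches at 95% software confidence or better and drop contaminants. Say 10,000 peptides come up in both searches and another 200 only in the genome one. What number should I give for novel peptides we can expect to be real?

The tempting calculation is 95% of 200, or 190, but that assumes errors are spread evenly across your identifications. Correct matches overwhelmingly come from known proteins and land in the shared list. Wrong matches scatter across the search space, and your genome database has roughly 900 times as many entries, nearly all of them never translated. Selecting genome-only hits therefore selects most of the errors.

The sizes matter here. Among about 10,200 accepted genome-search peptides, an error rate of 1% gives roughly 100 false ones, and 2% accounts for all 200. Both rates are quite compatible with a 95% software cutoff. Searching chromosomes separately can make this worse, because a spectrum can take a wrong match on one chromosome without competing against its true match on another.

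Some hits will also be near misses, where a modified or variant peptide from a known protein fits an unrelated genomic sequence. These recur in replicates and are absent from blanks. Others may be correct but simply missing from Celera.

I wouldn't give a positive expected number from these data. Report 200 unvalidated candidates, of which most are probably false and possibly none are real and novel. To get an estimate, pool the chromosomes, keep the best match per spectrum, and run matched decoys, calculating the false discovery rate for the novel class alone. Remove sequences explained by current annotation, isoleucine/leucine swaps, variants or modifications, then confirm the survivors against synthetic peptides carrying the same tag.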